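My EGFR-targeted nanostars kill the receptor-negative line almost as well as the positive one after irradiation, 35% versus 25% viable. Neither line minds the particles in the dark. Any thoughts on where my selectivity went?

My best bet is that unbound or settled nanostars are heating the whole well, which kills regardless of receptor. Wash gently three times and irradiate in fresh medium. Measure the temperature for both lines and for a cell-free well dosed and washed identically. If that well heats more than plain medium, particles are sticking to the plastic.

Next comes nonspecific uptake, often from aggregation or serum proteins masking the ligand. Check the spectrum in medium, lower the dose and incubate for only 30 to 60 minutes. Compare gold per cell by ICP-MS, including PEG-only stars and an EGFR block. Similar loading throughout means revisiting the conjugation and PEG coverage.

If loading is selective, you're probably overexposing. Try a quarter, half and three quarters of your current power, alongside laser-only controls, to find where the lines separate. If you chose that power at room temperature but irradiate at 37 °C, start at a tenth, since the laser alone may harm warm cells even when the medium barely heats.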